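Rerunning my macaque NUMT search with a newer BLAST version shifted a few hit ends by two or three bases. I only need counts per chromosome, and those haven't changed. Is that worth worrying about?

No, that's not worth worrying about. Alignment ends are a little uncertain where similarity fades into flanking sequence, and small changes between BLAST versions can move them by a few bases. Your counts per chromosome are unchanged, so your result stands.

Use one run throughout, note its BLAST version and command for your methods, and carry on.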